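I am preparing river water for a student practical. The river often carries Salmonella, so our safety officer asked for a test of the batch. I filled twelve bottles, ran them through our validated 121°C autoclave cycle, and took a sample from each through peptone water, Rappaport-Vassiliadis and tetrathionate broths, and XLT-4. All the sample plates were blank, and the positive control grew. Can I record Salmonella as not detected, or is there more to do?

A hasty negative would be wrong if living Salmonella had grown in the peptone water and then failed in both selective broths. That can happen with raw surface water, possibly because the cells are stressed, and it is why such samples need the pre-enrichment streaked directly onto XLT-4 before scoring.

Your bottles, however, went through a validated autoclave cycle before testing, which leaves no living Salmonella for the broths to miss. Blank plates are the expected result, and your control worked. Record "not detected", attach the cycle record, and proceed without extra plating.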